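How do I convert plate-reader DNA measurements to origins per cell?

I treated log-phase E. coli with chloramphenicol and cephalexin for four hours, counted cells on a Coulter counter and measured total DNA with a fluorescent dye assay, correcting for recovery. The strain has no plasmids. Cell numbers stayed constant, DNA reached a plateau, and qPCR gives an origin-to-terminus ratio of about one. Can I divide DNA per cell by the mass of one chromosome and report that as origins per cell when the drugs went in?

That figure would credit the original cells with any origins they made after treatment. Protein synthesis stops almost at once in chloramphenicol, but initiation carries on for longer than it does in rifampicin. Cells on the verge of a new round can still start it, and they finish with twice the DNA they should have contributed. The resulting overestimate may be in the region of 25%.

Your controls cannot detect this. Constant cell numbers show that division stopped, while the plateau and qPCR show that replication ended. Late rounds end too, so even sharp cytometer peaks or an overnight incubation would settle nothing. What you have is chromosomes per cell after chloramphenicol runout, an upper bound on the number you want.

Keep your assay and change the drug:

1. Grow a fresh exponential culture and divide it in two.
2. Give one flask 300 µg/ml rifampicin and 36 µg/ml cephalexin simultaneously. This flask supplies your origin count.
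3. Give the other 200 µg/ml chloramphenicol with the same dose of cephalexin.
4. Incubate both for around four hours. Verify again that cell counts hold steady, DNA levels off and the origin-to-terminus ratio approaches one.
5. For each flask, calculate mean chromosomes = DNA mass per ml ÷ (cells per ml × mass of one chromosome). A K-12 chromosome weighs about 4.8 fg.
6. Report the rifampicin value, naming the drug. Calculate the fractional excess as (chloramphenicol mean ÷ rifampicin mean) − 1.

The second flask is worth the trouble because evidence from different laboratories is mixed, and no universal correction exists.

Nobody has established that rifampicin arrests initiation instantly, and strains with hyperactive or heavily overproduced DnaA can escape it. For those strains, avoid interpreting the endpoint as an origin count. Your qPCR assay on untreated cells would still give a drug-free origin-to-terminus ratio, although that ratio is a different quantity from origins per cell.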